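Catheter pieces implanted under rodent skin are meant to reveal whether an antibiotic kills biofilm. Intact tubes, however, become plugged with host tissue, which probably shields the bacteria. An effective drug can then seem worthless unless the tubes are first split lengthwise.

Spraying hormone-deficient Arabidopsis is meant to reveal which jasmonate compounds restore fertility. Yet even the known active hormone can fail, possibly because the anthers are shut inside buds. In both assays, apparent inactivity may really be failed delivery.

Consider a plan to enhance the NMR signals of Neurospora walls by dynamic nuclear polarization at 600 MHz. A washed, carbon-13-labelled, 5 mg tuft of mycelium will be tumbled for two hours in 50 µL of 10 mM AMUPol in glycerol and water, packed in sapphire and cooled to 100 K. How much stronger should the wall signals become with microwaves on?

The tuft, like the tube and the bud, is treated unopened, and whatever goes unreached will seem inert. The AMUPol radical stands in for the drug or hormone, and the tightly packed wall is both target and probable obstacle. Expect little or no gain, for which a sound radical might be blamed.

Mycelium has no single cavity to split open. It should be ground in the radical solution for 10–15 minutes, which can give about 30-fold enhancement where mixing of any length gives none. That knowledge comes from a single species, so verify it for this culture. Measure the microwave on/off ratio at the wall's 99–105 ppm peaks, and return the sample to the mortar if they lag far behind the solvent.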